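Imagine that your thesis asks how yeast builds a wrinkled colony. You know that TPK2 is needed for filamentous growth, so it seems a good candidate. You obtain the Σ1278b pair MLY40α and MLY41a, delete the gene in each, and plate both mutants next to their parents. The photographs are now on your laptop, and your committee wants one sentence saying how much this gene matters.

That sentence depends on which parent you believe. These strains are supposed to be congenic, but MLY40α has a nonsense mutation in RIM15, 1216G>T, that cuts short a nutrient-signaling kinase. You would hardly notice it on a plate. Remove TPK2 as well, though, and much of the structure goes, whereas removing TPK2 alone does little. MGA1 behaves similarly. Your parental control shares the mutation, but it cannot show you what the two defects do together.

So start with genotype. Sequence RIM15 in your own stocks, since not every MATα strain is affected. Scan any genome data for early stops and frameshifts, remembering that heterozygous positions in the diploid mark differences between its parents. Then base your claim on a knockout in verified RIM15⁺ MLY41a. This is the decision that matters most. If you had only MLY40α, you would repair the allele or cross it out, and sequence again.

Next, hold lineage, ploidy and mating type constant. These diploids are largely smooth, and the MATα haploids are a bit plainer whatever their RIM15 status.

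How do you untangle that from the interaction? Mate your MATa knockout with a MATα rim15 deletion carrying a different marker, and dissect tetrads. For each mating type, collect several wild types, several of each single mutant and several doubles. Grow them together on yeast extract and peptone agar with 0.5% glucose, and have someone score them blind on day six. Subtract each mutant's score from its matching wild type's. If the double's drop exceeds the two single drops summed, you have evidence of synergy. Finally, put RIM15 back, and the milder phenotype should return.

Be modest about the arithmetic, because the evidence rests on qualitative grades. Expect doubles to keep some structure, and expect the stop allele to be gentler than a complete deletion. If your committee asks about other developmental traits, those need their own experiments.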